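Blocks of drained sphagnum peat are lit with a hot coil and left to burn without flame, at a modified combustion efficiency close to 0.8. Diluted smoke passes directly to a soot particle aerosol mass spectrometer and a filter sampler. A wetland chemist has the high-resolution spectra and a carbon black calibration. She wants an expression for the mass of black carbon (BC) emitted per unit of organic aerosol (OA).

Begin with what produces a carbon cluster ion. Soot absorbs the 1064 nm laser light and vaporizes, and the vapor is ionized. Organic molecules also yield some bare carbon fragments. In smoldering smoke there appears to be a third source, organics charred by the laser itself. For a cluster of n atoms, we can therefore write:

Cₙ = sootₙ + fragmentsₙ + charₙ.

We want the sum over sizes where the first term dominates or can be recovered.

First, obtain each Cₙ up to n = 25 by high-resolution fitting, resolving C₅⁺ from C₂H₄O₂⁺. Fitting cannot remove the char term, because its ions have exactly the same masses as soot's. Subtracting laser-off spectra also fails, because both terms vanish together.

Cluster size does separate them. The excess lies mainly at n = 5 and above, and can be around nine tenths of the total, making a full sum roughly tenfold too large. It peaks at n = 5, so even the customary five-ion sum is contaminated. The sum must end at n = 4.

Next, remove the fragment term, which chiefly affects n = 1, by setting C₁ = C₃ × (C₁/C₃ of the calibrant).

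Convert the nitrate-equivalent signals to mass using the collection efficiency, CE, and a relative ionization efficiency, RIE, derived from the same four ions:

BC/OA = (C₁ + C₂ + C₃ + C₄)/(RIE × CE × OA).

Because the laser also raises the organic signal, OA must cover the same laser-on periods.

Finally, test the assumptions, since charring is inferred and the limited support concerns this ratio rather than absolute mass. Graph Σ(C₅–C₂₅)/Σ(C₁–C₂₅) against combustion efficiency, looking for values approaching 0.9. Measure elemental and organic carbon thermal-optically, deducting the OC found on quartz behind Teflon. If the reasoning holds for peat, EC/(1.8 × OC) should lie near the four-ion ratio and far below the all-cluster ratio.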